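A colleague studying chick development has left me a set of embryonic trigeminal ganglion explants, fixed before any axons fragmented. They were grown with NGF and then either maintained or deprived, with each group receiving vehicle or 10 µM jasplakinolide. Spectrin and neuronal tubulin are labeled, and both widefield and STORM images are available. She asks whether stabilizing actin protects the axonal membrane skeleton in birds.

Protection requires that spectrin both stays in the axon and stays ordered. In mouse sensory cultures these come apart. Early NGF withdrawal disrupts order without reducing coverage, whereas this drug dose retains order but empties occasional stretches. If chick axons behave similarly, scoring only bright regions would flatter the drug, and pooling empty regions would make absence look like disorder.

I will choose unbundled axons with the spectrin channel hidden. Healthy mouse dorsal root ganglion axons appear less periodic proximally, so I will start distally and check that zone in her maintained vehicle controls.

For coverage, I will align and binarize the widefield channels using one background-based spectrin threshold, then divide spectrin-positive centerline length by total tubulin centerline length. For order, I will autocorrelate the STORM profiles and subtract the 95 nm trough from the 190 nm peak, checking whether empty segments alter the answer.

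She will get both numbers. I cannot assume that the mouse behavior transfers, so the explants given drug with NGF will show whether the drug itself creates gaps.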